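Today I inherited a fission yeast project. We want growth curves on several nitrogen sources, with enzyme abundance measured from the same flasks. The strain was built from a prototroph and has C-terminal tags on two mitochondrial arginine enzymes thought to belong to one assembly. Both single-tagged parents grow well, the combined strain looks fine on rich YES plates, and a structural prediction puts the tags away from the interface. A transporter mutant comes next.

I have no evidence yet that this strain makes its own arginine. In budding yeast, C-terminal tags on Arg2 and Arg5,6 can be harmless apart and cause auxotrophy together, although precursor cleavage should spare the kinase that Arg2 contacts. That makes me unwilling to rely on our interface prediction. The precedent rests on plate assays in one background of another species, and many double-tagged complexes work, so I need to look directly.

I will line up the untagged strain, both parents and independent doubles, and build the same panel in the transporter mutant, since genotype can alter which combination is tolerated. After washing, I will spot tenfold dilutions from OD 0.5 on YES, minimal EMM, and EMM with 1 mM arginine. If only the doubles fail on EMM and arginine restores them, the defect lies in that pathway.

Before the curves, I will measure log2(final OD / starting OD) in liquid EMM across two successive cultures, because a doubling or two could come from stores.

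If the pair fails, I will use separate single-tagged flasks. Added arginine would leave the defect and introduce another nitrogen source.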